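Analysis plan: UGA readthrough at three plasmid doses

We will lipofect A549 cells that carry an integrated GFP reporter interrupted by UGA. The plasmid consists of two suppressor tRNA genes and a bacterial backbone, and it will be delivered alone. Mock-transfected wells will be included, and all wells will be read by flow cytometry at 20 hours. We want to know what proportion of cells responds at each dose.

We will gate on live single cells, set the GFP threshold from the mock wells, and report the percentage above it at each dose.

In lipofected A549 cells, a Pol II marker on a suppressor tRNA plasmid sharply lowers this percentage, even when the marker looks healthy. Such a construct would call for comparison with a marker-free version. Our plasmid contains only tRNA genes and backbone, and no Pol II cassette is delivered, so there is nothing to remove. We will therefore interpret the GFP-positive percentages directly as the dose response.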